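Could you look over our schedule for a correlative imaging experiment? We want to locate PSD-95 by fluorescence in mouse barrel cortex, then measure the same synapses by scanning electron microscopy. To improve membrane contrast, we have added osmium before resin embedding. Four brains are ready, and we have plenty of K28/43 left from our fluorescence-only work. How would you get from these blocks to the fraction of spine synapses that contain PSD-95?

Set aside time to choose a new clone before cutting your valuable series. After osmium, K28/43 produces dense nonspecific labeling. The images may look full of signal, but chance overlap with spines would corrupt your fraction. Its good record applies to your earlier processing.

Get the sibling clones K28/38, K28/74, K28/86 and K28/91, which tolerate osmium. Because the failure is particular to the clone, you can probably keep your membrane contrast.

Make a dilution series for each on spare 70 nm ribbons from the osmicated blocks, sampling several animals. Add synapsin and an independent PSD-95 antibody, checking that those also survive your preparation. Look for label that repeats on neighboring sections, faces a bouton, and spares nuclei and inhibitory contacts. Your electron micrographs will help here.

Using the reference labeling to define synapses, compare how many each candidate finds per volume and what share of its puncta they represent. Take forward one that is strong on both. If many spines appear negative, restain with the runner-up before believing it.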